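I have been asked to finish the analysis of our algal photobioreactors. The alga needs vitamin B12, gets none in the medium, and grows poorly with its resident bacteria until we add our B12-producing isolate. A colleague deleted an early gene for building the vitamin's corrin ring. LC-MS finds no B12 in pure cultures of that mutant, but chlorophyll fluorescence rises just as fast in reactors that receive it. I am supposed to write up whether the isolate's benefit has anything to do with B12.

My first impulse is to write that it doesn't. But the LC-MS samples came from a bacterium growing alone. In the reactor it has neighbors, and it still carries the enzymes that finish the vitamin. If those neighbors release a usable intermediate, the mutant could be making B12 there. Running more reactors would only repeat the ambiguity, and a regulatory mutant could leave the same enzymes working.

First, I will map the pathway and mark stable intermediates that can enter the cell. Cobinamide stands out because many bacteria salvage it.

Second, I need an in-frame deletion beyond that entry point, made in the same parent. Cobalamin synthase is a sensible target. Comparing parent, early mutant and late mutant in reactors with the resident community is the experiment that matters most.

Third, I will grow all three with and without cobinamide, measuring both B12 by LC-MS and support of bacteria-free algae. I need a solvent control, a cobinamide-only control and a dose that inhibits neither partner. If I have guessed the wrong intermediate, I can try wild-type extract diluted until it does nothing alone.

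Fourth, I will read the results together. If only the late deletion reduces the benefit, and feeding restores B12 in the early mutant but not the late one, the isolate is probably finishing an external precursor. If both deletions reduce it in this direct comparison, internal synthesis is likely. If neither does, its B12 is probably dispensable in these reactors.

Fifth, I will complement the late deletion and count each strain, since a mutant that establishes poorly would also help less. I will measure cobinamide and B12 in reactor samples, because rescue in a flask cannot establish what happens there. Any donor in a cross-feeding test must be unable to make B12 itself.

There may prove to be no available precursor. For now, I can write that the early gene is dispensable and the role of B12 is unresolved.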